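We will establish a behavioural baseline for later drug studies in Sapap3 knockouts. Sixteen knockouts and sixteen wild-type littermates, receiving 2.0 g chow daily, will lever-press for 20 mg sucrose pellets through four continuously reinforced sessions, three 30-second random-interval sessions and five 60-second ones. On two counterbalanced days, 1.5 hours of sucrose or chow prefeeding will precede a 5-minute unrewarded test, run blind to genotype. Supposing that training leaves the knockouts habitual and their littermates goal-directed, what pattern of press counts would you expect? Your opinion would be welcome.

Sucrose prefeeding devalues the earned reward, while chow prefeeding controls for general fullness. Because the test is unrewarded, mice must act on the remembered value of sucrose. Random-interval training can eventually make wild types habitual too, but you are supposing that they remain goal-directed. Different baseline press rates need not obscure the result, since each mouse serves as its own control.

I would therefore expect a genotype-by-prefeeding interaction. Wild types should press substantially less after sucrose than after chow, while knockouts should press about equally on both days. The devaluation index, (chow presses minus sucrose presses) divided by their sum, should be positive in littermates and near zero in knockouts.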